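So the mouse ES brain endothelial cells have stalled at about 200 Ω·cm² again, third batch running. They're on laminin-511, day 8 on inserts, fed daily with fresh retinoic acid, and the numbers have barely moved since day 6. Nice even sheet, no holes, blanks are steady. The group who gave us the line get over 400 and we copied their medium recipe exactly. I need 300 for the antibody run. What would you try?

I'd change the coating to 80 µg/mL collagen IV plus 20 µg/mL fibronectin. Laminin-511 can hold these cells at a low resistance even in an intact sheet, and switching could well get you past 300. They normally plateau after about a week, so waiting longer is unlikely to help. Lines may differ, so seed the next batch on both coatings, plus laminin-211 if you have it, keep the daily feeds with retinoic acid, and compare on day 7 or 8.

1. Meanwhile, ask the other group what they coat with, and rule out a measurement difference: insert type, electrode, blank subtraction and temperature. Cooler readings run higher, and chopsticks and chambers can disagree substantially.

2. Split your spare inserts into untreated controls, 550 nM hydrocortisone if it isn't already included, and hydrocortisone with 250 µM CPT-cAMP and 17.5 µM Ro 20-1724. Use three each and read at 24 and 48 hours, before feeding.

3. If the new coating falls short, add astrocytes below the inserts or 50% conditioned medium from seeding. Include a separate arm with about 3 µM CHIR99021 to promote Wnt signalling.

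4. Compare what else the recipe leaves out, especially serum lot, passage number, seeding density and purification. Stain for CD31 and claudin-5, because a few contaminating cells can cap resistance in an even sheet.

If nothing reaches 300, get their complete medium and an early-passage vial, and cross these with yours to see whether the problem follows cells or medium. Keep any successful coating or treatment identical across antibody groups, and recheck your positive control, as it may alter transport.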